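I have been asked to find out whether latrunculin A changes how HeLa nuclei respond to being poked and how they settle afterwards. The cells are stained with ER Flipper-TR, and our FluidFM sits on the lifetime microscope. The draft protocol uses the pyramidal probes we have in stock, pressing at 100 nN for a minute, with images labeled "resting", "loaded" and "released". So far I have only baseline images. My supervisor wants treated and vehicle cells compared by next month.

The label "released" bothers me. It assumes that pulling out unloads the membranes, so that lifetime falls. After a deep indentation with a pyramid, I should expect envelope and ER lifetimes to climb above their indented values. Slow recovery could keep them high, but it couldn't raise them. Withdrawal probably stresses the cell again, perhaps by dragging membrane along, though that cause is untested.

So my biggest decision is the probe. I'll get sharpened cylinders with a 1 µm aperture and a 50° bevel. They load the contact site more and the ER less, and lifetime stays level or slips a little when they come out. They can also reveal a higher envelope lifetime after actin disruption, which pyramids can mask. With our stock probes, I might wrongly report that latrunculin does nothing. If I must use some, I'll run cylinders of similar stiffness alongside them.

First I'll run a force series at 1 µm/s. I expect puncture around 10–50 nN with cylinders, possibly with a dip in envelope lifetime, and around 50–100 nN with pyramids.

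Then I'll fix the hold time and retraction speed for both treatment groups. I'll image before contact, throughout the hold, immediately after withdrawal and about five minutes later, taking 18–40 seconds per image.

I'll analyze the envelope, ER and contact site separately, using a two-exponential reconvolution with the short component fixed within each image. The long component gives me two numbers per cell and region. Loading is indented lifetime minus baseline, and withdrawal is the first lifetime after retraction minus the last in contact. I won't fit a positive withdrawal value as relaxation.

Finally, I'll compare that value with drift in untouched cells and creep in cells held indented equally long. The dye reports lipid packing, so it can't prove a mechanical cause. The evidence for this probe effect is thin, so I'll measure its size and duration in a pilot.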